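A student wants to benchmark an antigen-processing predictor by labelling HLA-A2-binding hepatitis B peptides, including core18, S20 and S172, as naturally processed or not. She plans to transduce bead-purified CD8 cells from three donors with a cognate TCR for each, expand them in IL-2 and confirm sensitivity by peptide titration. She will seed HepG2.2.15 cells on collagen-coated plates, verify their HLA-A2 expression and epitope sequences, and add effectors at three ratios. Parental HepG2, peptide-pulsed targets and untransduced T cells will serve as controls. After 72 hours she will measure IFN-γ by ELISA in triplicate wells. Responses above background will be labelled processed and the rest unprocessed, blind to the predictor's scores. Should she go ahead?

Suppose the finished benchmark contains wrong labels even though all the controls behaved. Could we have false positives? Donor alloreactivity or TCR cross-reactivity should show up with untransduced cells or parental HepG2. Secreted viral antigen might be taken up and presented, but purified CD8 cultures contain few professional presenting cells, and that route would still involve processing. The positive labels look reasonably safe.

For negatives, we have already covered missing HLA-A2, mismatched viral sequences and insensitive T cells. But titration and pulsing both load peptide from outside, bypassing the source protein, the proteasome, TAP and trimming. Those controls can be perfect while the target fails to supply an epitope that another cell would present.

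How likely is that here? Resting HepG2-derived cells mainly use constitutive proteasomes, whereas interferon in an inflamed liver induces immunoproteasomes and raises TAP and ERAP1, changing which peptides emerge. We might hope that 72 hours of coculture would supply that interferon, but it comes from T cells that have already recognized something. A readily presented epitope can amplify its own signal, while one that needs induction may never start the loop. Core18, S20 and S172 may well respond, but that would not validate negatives elsewhere in the panel.

Abundance adds a related gap. Any peptides from polymerase or X come from much scarcer proteins than core or surface antigen, so they could be processed efficiently and still go undetected. We would then penalize the predictor for a correct call.

I am fairly confident that the main risk lies in the unprocessed label, though I cannot say how many peptides it affects. She should go ahead with two changes. First, we add targets pretreated with IFN-γ and thoroughly washed, with matching controls and target-only wells to catch carryover into the ELISA. Second, we label remaining nonresponders as not detected in this line, and avoid scoring them as proven failures of processing.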